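A hasty reader of a yeast assay would declare that the transporters ABCD2 and ABCD3 cannot move ATP into peroxisomes. But the cells are customarily grown on oleate, whose product probably competes for those same transporters. Grow them on ethanol, and signs of activity appear.

A faint line on a rapid test likewise suggests little target. Yet when one antibody does both detection and capture, abundant detector can itself weaken the line, probably by covering the sites that capture requires. Each time, something added to improve the assay seems to take up capacity that the readout depends on.

**Exercise**

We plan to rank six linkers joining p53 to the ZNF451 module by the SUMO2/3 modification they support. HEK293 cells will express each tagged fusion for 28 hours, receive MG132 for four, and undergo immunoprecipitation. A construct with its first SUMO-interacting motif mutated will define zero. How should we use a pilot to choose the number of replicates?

**Solution**

Replicate numbers depend on signal size, and this design boosts rival demand for the signal's raw material, which tends to depress every reading. MG132 is the intended improvement, like oleate or extra detector. The conjugates it preserves occupy SUMO2/3 much as those competitors occupy transporters or binding sites. Linker differences could shrink, and the pilot would call for needless replicates, none of which would remove the bias.

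Fix the conditions first. Blocking the proteasome can lessen modification by the fused module, probably because free SUMO2/3 runs low, so pilot without MG132. Not every laboratory finds this, so also test one linker with and without 20 µM for four hours. Define zero with both SUMO-interacting motifs mutated, because a single mutant can remain active and you would subtract real signal. Then calculate SUMO2/3 divided by tag, and choose replicate numbers from its spread across independent untreated transfections.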